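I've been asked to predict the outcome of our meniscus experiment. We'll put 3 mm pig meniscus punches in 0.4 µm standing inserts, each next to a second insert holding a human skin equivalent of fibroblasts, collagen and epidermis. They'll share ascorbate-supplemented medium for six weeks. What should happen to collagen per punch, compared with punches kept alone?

The assay totals a material without asking who made it, and a mobile producer of that same material will be living next door for a long time. Wherever that's so, an increase can mean either that the residents worked harder or that newcomers joined them.

Secreted factors may well stimulate the meniscus. But skin fibroblasts settling on a punch would also push collagen upward, and I'd mistake their deposit for meniscal repair. So I'd guess at a rise, with no basis for saying how much would belong to the punch.

Separate 0.4 µm inserts don't remove the ambiguity. Within about three weeks, fibroblasts from a collagen tissue can be in the neighboring one, laying matrix over its contents. The evidence is only microscopy, the path is unexplained, and other groups' results are mixed. I'll have to see whether it happens here.

I'll inspect weekly, and fix spare wells at weeks two and three if the membranes image badly. At six weeks I'll photograph the punches in place, then section some of each, outer layer intact, for a human-specific nuclear stain. Skin equivalent and lone punches will be my staining controls. Before attributing any collagen to the meniscus, I'll report how many wells have human cells on the punch and calculate the effect with and without them.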